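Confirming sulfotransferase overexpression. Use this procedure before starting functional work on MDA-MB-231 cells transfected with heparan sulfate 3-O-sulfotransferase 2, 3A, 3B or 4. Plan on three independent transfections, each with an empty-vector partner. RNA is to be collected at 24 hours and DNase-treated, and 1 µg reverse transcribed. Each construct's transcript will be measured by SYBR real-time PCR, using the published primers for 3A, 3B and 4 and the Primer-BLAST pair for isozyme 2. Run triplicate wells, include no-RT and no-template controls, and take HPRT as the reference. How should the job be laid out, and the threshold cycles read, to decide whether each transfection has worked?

I need each construct to raise its own transcript well above the level in its empty-vector partner. At 24 hours a successful transfection should produce a large difference, so I mainly want to know whether anything could imitate or hide it.

Residual plasmid is the obvious candidate, because it is abundant and carries the same intronless sequence as the cDNA. DNase may not remove it all, but the no-RT wells measure what remains. A gap of five cycles means DNA contributes roughly 3% of the signal, which cannot change the verdict. A gap of only one or two would call for another digestion.

I would also align the primers with the inserts, since a pair in an untranslated region could miss a coding-only construct, and 3A and 3B share much sequence. Nothing here suggests a mismatch, and modest cross-reaction would not obscure whether a known construct was expressed.

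For each of the three transfections, I would process the four construct samples alongside their empty-vector material. Each construct and its partner go on the same plate, in triplicate for the matching target and HPRT, with no-RT wells for each RNA and no-template wells for each primer pair. I want single melt peaks, clean blanks, replicates within about half a cycle and HPRT within about one cycle between partners.

I would then subtract the mean HPRT Ct from the mean target Ct, subtract the partner's ΔCt to get ΔΔCt, and report 2^(−ΔΔCt), assuming near-complete efficiency. Where the endogenous transcript is undetectable, as it may be for isozymes 2 and 4, I would report expression relative to HPRT or a lower bound on the increase. A transfection has worked if its normalised target appears several cycles earlier, roughly tenfold or more, and at least five cycles ahead of its no-RT control. That confirms overexpression at the RNA level.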